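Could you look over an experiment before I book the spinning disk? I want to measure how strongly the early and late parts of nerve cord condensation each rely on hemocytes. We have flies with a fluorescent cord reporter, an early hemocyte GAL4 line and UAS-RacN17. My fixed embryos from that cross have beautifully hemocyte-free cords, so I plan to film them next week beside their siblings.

Change the cross so that the hemocytes are gone altogether. RacN17 strands them anteriorly, still making collagen IV. Expect herniated guts, misshapen cords and a stronger block than removal gives, which would inflate the apparent reliance.

1. Pair your driver with UAS-hid, or order a serpent allele that prevents hemocyte formation. Make sure the reporter works without GAL4, and identify siblings with a marked homolog.

2. Validate removal before booking. Stain whole embryos, heads included, at stages 13–14 and later. Strengthen expression if cells survive, because incomplete killing probably hides some dependence.

3. Starting at stage 15, follow length and tail position every few minutes through roughly three fast hours and nine slow ones. Tally embryos with gut or cord damage and treat them separately.

4. For each age-matched phase, divide length lost by starting length to get S, then report 1 − S(depleted)/S(sibling).

This measures everything hemocytes contribute, beyond just collagen. The extra harm from stranding rests on small samples, so mount some RacN17 embryos alongside to see it for yourself.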